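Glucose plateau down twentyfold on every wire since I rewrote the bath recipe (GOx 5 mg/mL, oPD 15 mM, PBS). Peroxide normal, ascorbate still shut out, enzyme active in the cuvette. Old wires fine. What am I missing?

Probably the monomer concentration. Your checks point to too little enzyme trapped in an otherwise good film. The usual wire recipe uses about 300 mM oPD, and 15 mM can still block ascorbate while trapping far less enzyme, even with plenty in the bath. Check the old recipe for a dilution slip.

More monomer doesn't help in every setup, so confirm it by comparing glucose plateaus. Coat wires side by side at 15 and 300 mM (about 32 mg/mL free base), with 5 mg/mL GOx, at +0.7 V for 15 minutes. Dissolve the oPD in deoxygenated PBS first and add the enzyme last. Longer deposition won't help, because the film limits its own growth.

Check the bath pH too, since the dihydrochloride can overwhelm PBS and inactivate the enzyme. If neither explains it, look for a changed buffer or dropped enzyme presoak, or crosslink GOx over the film with albumin and glutaraldehyde.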